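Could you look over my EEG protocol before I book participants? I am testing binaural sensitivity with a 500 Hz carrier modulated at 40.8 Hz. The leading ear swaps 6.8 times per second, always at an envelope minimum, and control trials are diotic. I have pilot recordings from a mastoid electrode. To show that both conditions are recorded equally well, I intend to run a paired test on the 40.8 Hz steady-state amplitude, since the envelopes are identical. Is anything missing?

I would move the modulation to 81.6 Hz. The switching response has harmonics, and its sixth falls exactly at 40.8 Hz, however long your epochs are. An envelope response A and a harmonic H at relative phase φ measure as sqrt(A² + H² + 2AH cos φ), so equally good recordings can fail your test. Although isolated phase changes briefly suppress the 40 Hz response, expect a modest increase with your settings. By 81.6 Hz the harmonics have largely faded.

Also interleave your controls, and give them equally large phase jumps that are identical in both ears.

For the pilot data, cut epochs containing whole switching cycles and average the complex spectra before taking magnitudes. Inspect the harmonic series in both conditions, especially 34.0 and 47.6 Hz. If switching produces peaks there about as large as the difference between conditions at 40.8 Hz, overlap is plausible, though unproven. Do not subtract them, because phase matters. Take envelope amplitude from the diotic trials, and judge quality from nonharmonic noise bins and rejection rates.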